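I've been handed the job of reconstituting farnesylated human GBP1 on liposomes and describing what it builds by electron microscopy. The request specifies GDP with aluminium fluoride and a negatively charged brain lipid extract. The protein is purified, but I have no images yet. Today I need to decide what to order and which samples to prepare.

My instinct says any anionic extract will get coated, but GBP1 can also bury its anchor in its own polymers. With Folch fraction I, I should expect mostly loose discs and stacks, even after adding phosphatidylserine or PI(4,5)P2. I'll order brain polar lipid extract, with Folch plus 25% cholesterol as my fallback.

Others have had mixed outcomes, so I'll check whether this holds for my lipids. Pellets would catch polymers too. I'll include a liposome-free grid and believe in a coat only when vesicle fringes accompany rising protein-to-membrane FRET.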